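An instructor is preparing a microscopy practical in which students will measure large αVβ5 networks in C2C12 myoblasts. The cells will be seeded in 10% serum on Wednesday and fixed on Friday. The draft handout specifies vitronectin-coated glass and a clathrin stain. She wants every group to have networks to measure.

**Which coating suits this schedule?**
She should use a thin film of neutralized collagen I, polymerized into fibrils at 37 °C. Networks form on it within one to three days.

**Why not use the integrin's own ligand?**
Large networks take roughly ten days on vitronectin. The timing evidence is only representative images, so she should rehearse with both coatings.

**What should students trace?**
They should trace interconnected structures containing both integrin and stonin1, then measure clathrin inside them separately. Tracing clathrin would miss most of each network.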